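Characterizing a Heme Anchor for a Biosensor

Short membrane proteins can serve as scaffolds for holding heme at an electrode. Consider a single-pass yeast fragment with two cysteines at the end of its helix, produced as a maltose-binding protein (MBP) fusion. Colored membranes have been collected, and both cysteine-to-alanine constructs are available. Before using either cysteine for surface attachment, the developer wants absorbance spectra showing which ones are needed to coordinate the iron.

Spectra of such proteins arise from heme held in a complex of protein and detergent, with the Soret bands reflecting the iron's ligands in that complex. A detergent may break one iron–cysteine bond without releasing the heme. Choosing one simply for its mildness and UV transparency can therefore make a necessary cysteine seem dispensable. Compare two before making any assignment.

1. Suspend the membranes in 50 mM Tris, pH 7.4, with 150 mM NaCl, and divide them. Add 1% Triton X-100 to one half and 2% dodecyl maltoside (DDM) to the other. Use fresh Triton kept cold and dark, since peroxides alter heme spectra.

2. Mix for one hour at 4°C and clarify at 40,000 × g for 30 minutes.

3. Purify on amylose equilibrated and washed with 0.1% Triton or 0.2% DDM, respectively, adding 10 mM maltose to elute. An MBP engineered for tighter amylose binding works in DDM.

4. Scan each eluate against its elution buffer. Measure protein separately, as Triton absorbs at 280 nm.

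5. Overlay the traces. Bands near 370 and 450 nm suggest two thiolates, while bands near 360 and 421 nm suggest thiolate and a nitrogen donor. A solitary 370–385 nm band fits one thiolate or free hemin, and a 450 nm shoulder may mark a partly disrupted two-thiolate site.

6. Where the traces differ, prepare wild type and mutants together in the detergent that retains six-coordination. Judge mutants by band shape, since they may keep their heme, and report both detergents.

7. Verify coelution of heme and protein by gel filtration. Add imidazole to a spare aliquot, where 360 and 421 nm bands support a remaining cysteine ligand, and confirm by electron paramagnetic resonance.

The preference for Triton rests on little evidence, which makes the comparison essential. Neither preparation establishes coordination in a membrane, and mutations cannot reveal whether both ligands belong to one subunit.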